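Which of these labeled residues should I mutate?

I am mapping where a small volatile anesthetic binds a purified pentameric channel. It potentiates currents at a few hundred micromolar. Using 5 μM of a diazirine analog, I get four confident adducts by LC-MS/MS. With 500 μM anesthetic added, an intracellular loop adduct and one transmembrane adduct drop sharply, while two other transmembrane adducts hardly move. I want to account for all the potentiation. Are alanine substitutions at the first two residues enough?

They may not be, because the other two sites are still unresolved. Labeling left after competition equals (1 + P/Kp)/(1 + P/Kp + L/KL), where P is free probe, L is free anesthetic, and Kp and KL are the respective dissociation constants. If Kp were 1 μM and KL were 250 μM, a perfectly real site would keep 75% of its label in your experiment. A pocket roomy enough for both molecules could keep it all.

I would work through it this way.

1. Keep all four adducts in your table, and flag unobserved sequence as untested.
2. For each peptide, divide the labeled peak area by the total of labeled and unlabeled areas.
3. Measure that ratio across the probe's active range, say 3, 10, 30 and 100 μM. You want sites that appear early and saturate. A linear climb points to weak or nonspecific binding, even if it ends just as high.
4. Replicate the competition at low probe, then try the stubborn sites with the least probe you can measure. Continued labeling still does not exclude them.
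5. Give top priority to protected sites labeled at low concentration. Reproducible, unprotected ones labeled at low concentration come next, and earn mutants when a structure, simulation or functional result backs them. Anything nonsaturating or seen only at high concentration goes last. If potentiation survives deletion of the loop, demote that site despite its protection.
6. Dock or simulate both ligands in the anesthetic-stabilized state. The labeled residue can be one or two helical turns (roughly 5–11 Å) from the anesthetic's pocket.
7. Substitute residues lining the pocket, and measure ordinary gating alongside potentiation. If some potentiation remains, return to the second group.

The evidence that protection misses sites is narrow, and its cause and frequency are unsettled. Your unprotected adducts could still be probe-specific or nonspecific. As a check, see whether your ranking keeps any site already established for this channel.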